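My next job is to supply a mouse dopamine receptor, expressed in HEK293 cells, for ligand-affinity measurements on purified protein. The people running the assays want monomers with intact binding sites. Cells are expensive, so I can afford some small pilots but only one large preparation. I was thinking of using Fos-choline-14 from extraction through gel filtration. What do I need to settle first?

I need monomers that actually bind. Pichia-made human MT1 is monomeric but inactive in Fos-choline-14; adding 0.1% CHAPS preserves binding, while plenty gives oligomers or aggregates. Whether my receptor follows suit needs checking.

My first choice is extraction in 0.25% Fos-choline-14 with 0.1% CHAPS, then purification in 0.1% of each. From the same membranes I will also try no CHAPS and high CHAPS (1% for extraction, 0.5% for purification), leaving Fos-choline-14 unchanged. Every buffer gets cholesteryl hemisuccinate at about a tenth of the detergent weight. I will commit the large preparation to whichever yields the most binding in its monomer fraction.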